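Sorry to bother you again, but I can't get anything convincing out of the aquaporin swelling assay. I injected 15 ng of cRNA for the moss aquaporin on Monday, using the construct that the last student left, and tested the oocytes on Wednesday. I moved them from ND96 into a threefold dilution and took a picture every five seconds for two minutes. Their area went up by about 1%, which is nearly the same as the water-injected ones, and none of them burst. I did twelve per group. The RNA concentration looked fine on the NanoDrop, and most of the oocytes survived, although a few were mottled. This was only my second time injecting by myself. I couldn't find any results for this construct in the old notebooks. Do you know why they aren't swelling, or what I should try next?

My best bet is the untested construct, since your assay conditions sound fine. Sequence it, checking the promoter and linearisation site too. If it's a PIP1, these often stay inside the oocyte unless coinjected with a PIP2, so try 1:1. Some other plant aquaporins barely pass water.

Next likeliest is degraded RNA, which a NanoDrop can't detect. Look for one sharp band on a denaturing gel, and remake it, capped, if it smears. Missed injections are also possible, so watch for each oocyte plumping slightly.

The most useful next experiment is to inject 5 to 10 ng of human AQP1 cRNA alongside yours, then test unmottled oocytes on day three. AQP1 oocytes should burst within minutes. If they do, your technique works. If not, ask someone to watch your RNA preparation and injections.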